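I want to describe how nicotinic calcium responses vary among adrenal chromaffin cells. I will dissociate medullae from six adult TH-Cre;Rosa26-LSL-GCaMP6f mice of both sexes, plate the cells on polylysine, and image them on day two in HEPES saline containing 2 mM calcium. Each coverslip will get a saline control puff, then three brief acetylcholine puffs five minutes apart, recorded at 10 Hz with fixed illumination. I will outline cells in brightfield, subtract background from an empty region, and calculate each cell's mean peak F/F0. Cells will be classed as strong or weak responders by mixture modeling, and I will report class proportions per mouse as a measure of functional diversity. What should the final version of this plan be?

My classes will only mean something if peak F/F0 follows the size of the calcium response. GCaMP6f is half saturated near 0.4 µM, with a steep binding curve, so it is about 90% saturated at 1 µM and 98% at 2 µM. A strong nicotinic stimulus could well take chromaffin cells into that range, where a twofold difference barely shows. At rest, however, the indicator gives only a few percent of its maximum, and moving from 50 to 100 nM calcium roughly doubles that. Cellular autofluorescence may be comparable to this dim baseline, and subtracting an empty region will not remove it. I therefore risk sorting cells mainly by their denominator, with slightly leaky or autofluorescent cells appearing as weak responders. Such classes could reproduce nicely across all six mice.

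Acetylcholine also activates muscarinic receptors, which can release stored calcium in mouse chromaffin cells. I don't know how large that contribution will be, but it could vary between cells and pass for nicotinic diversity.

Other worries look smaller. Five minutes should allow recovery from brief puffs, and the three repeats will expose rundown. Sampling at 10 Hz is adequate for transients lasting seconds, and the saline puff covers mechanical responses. Would two cells with identical calcium but different amounts of indicator give the same ratio? Only if nearly all their baseline light came from GCaMP. When the indicator supplies a tenth of the baseline, a true tenfold rise reads as 1.9-fold. I have not established that this reporter labels evenly, so poorly expressing cells could make up my entire weak class.

I will keep the animals, culture and timing, but use the nicotinic agonist DMPP at a dose that avoids saturating the indicator. Before fitting any mixture, I will plot peak F/F0 against baseline brightness at identical settings. Small ratios in dim cells with normal kinetics would suggest low expression, whereas small ratios in bright cells would suggest high resting calcium or autofluorescence. I will also finish with ionomycin and calculate (Fpeak − F0)/(Fmax − F0), which cancels both steady autofluorescence and indicator amount, setting aside cells with no clear rise. I will report classes as functional diversity only if they survive on that scale.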